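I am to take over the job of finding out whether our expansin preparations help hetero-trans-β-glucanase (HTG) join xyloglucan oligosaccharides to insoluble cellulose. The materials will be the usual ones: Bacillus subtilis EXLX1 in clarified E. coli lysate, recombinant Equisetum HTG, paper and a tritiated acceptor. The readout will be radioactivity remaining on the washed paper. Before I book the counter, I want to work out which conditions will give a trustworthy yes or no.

My instinct is to give HTG its best pH, 5.5. But my question concerns what the expansin adds, and at 5.5 it adds next to nothing even when it is healthy. It does moderately well at 6–6.8 and best at 4.5. The reason for that dip isn't known, and I don't need it to choose pH 4.5.

That has to be the pH in the actual reaction. My samples bring phosphate with them, so I'll tune the succinate in advance, using a mock mixture big enough for the electrode.

What else could raise the counts? Extra protein might, so all tubes get bovine serum albumin (BSA). Lysate components or glycerol might too, and a buffer control would let me mistake those for expansin activity. I therefore need matched empty-vector lysate. Blanks with inactive HTG will tell me how much label stays behind without grafting, and I'll do everything in triplicate.

At the bench, I'll weigh 20 mg of washed, alkali-treated paper per tube and dampen it with 20 µl of phosphate-buffered saline, containing either 400–800 ng of expansin or control lysate. Next comes 10 µl with HTG, 1 kBq of acceptor, 0.45 M sodium succinate and 0.1% BSA. I'll seal the tubes for 24 hours at 22°C, making sure that HTG stays in its linear range, and finish with 30% formic acid.

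Washing takes time. I need 12 hours in 6 M NaOH at 20°C, another hour at 100°C, and a night under running water. I must find alkali-resistant vessels and a face shield for the hot stage.

After scintillation counting, I'll take off the blanks and calculate expansin counts over control counts. Should the empty-vector lysate prove just as stimulatory, I'll purify the expansin. My criterion for a yes will be a repeatable ratio above 1 at pH 4.5.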